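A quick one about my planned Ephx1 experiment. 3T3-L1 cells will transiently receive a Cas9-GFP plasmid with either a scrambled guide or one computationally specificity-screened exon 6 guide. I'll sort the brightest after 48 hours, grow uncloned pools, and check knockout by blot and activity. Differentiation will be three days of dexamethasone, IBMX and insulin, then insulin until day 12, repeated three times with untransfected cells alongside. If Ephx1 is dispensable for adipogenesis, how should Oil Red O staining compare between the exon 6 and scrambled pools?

With a single guide, it is fair to ask whether off-target cutting could reduce differentiation even if Ephx1 is irrelevant. The scrambled guide would not control for that, and sorting the brightest cells selects for high Cas9 exposure. However, to change staining across an uncloned pool, an unintended mutation would have to hit something needed for adipogenesis in a substantial fraction of cells, usually on several alleles. With a specificity-screened guide and transient expression, that is unlikely. Rare damaged cells will be diluted among many independently edited ones, provided you collect enough to avoid a bottleneck.

Transfection, sorting and extra passages can also weaken 3T3-L1 differentiation, particularly with a cocktail lacking a PPARγ agonist. Both pools go through the same handling, though, and your untransfected cells will show its cost. Any brief arrest from Cas9 cutting should have passed by the time the pools have expanded. Handling would only undermine the comparison if the scrambled pool barely differentiated, so induce all groups at matched passage and confluence.

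Finally, cells retaining functional Ephx1 could conceal a requirement for it. They would have to make up a sizeable share of the pool, which your blot and activity assay should reveal if run near the passage you differentiate.

If Ephx1 is dispensable, the exon 6 and scrambled pools should show essentially the same Oil Red O staining at day 12, with similar proportions of droplet-filled cells and similar extracted dye, within the variation among your three runs. Both may stain somewhat less than untransfected cells. With knockout confirmed and good differentiation in the scrambled pool, that would support Ephx1 being unnecessary for lipid accumulation under these conditions. A clear, reproducible reduction would point towards a role for Ephx1, and that would be the time to confirm it with a second guide or rescue.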